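A virologist would naturally assume that a mutant chosen for poor self-association tests only self-association. Yet in Rev, the RNA export protein of a horse virus, the L95D mutation also disrupts localisation to the nucleus. Export then fails even for RNAs that need little self-association.

A pharmacologist might similarly expect PF-4708671 merely to silence the kinase S6K1. The drug also increases phosphorylation of the kinase itself, possibly depleting a form that supports tubulin acetylation without catalysis. Falling acetylation therefore cannot prove that catalysis is needed. Both tools change two things, while the interpretation credits one.

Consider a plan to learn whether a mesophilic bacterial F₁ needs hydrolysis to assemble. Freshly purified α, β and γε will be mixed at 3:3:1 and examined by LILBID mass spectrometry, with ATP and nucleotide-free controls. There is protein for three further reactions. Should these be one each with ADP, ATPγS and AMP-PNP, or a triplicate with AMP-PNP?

The triplicate rests on one supposedly selective tool, and would faithfully repeat any second defect that it causes. AMP-PNP corresponds to the mutation or drug, hydrolysis to the intended target, and support of the ring to the unintended casualty. Incomplete complexes would exaggerate the need for hydrolysis.

Analogy cannot identify the troublesome ligand. It is a particular fact that AMP-PNP can give nothing beyond α₂β₂γε while ADP and ATPγS give α₃β₃γε, probably because the third pair is unusually sensitive to changes at the nucleotide site. Not every laboratory finds this, so choose the three ligands and check each. Use 2 mM nucleotide and 2 mM MgCl₂ for an hour at 4 °C, retain both during measurement, and compare each reaction's largest complex with that of the ATP control.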